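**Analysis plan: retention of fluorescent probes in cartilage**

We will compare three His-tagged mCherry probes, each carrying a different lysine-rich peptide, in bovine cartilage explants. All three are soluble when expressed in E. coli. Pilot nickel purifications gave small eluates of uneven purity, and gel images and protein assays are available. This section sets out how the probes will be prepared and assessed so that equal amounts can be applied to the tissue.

Most people would first grow larger cultures and load the cleared extracts promptly. However, cationic fusions can bind nickel poorly even when soluble, possibly through tag masking, so scaling up may preserve both the loss and the contamination.

Each lysate will instead be divided before centrifugation. One portion will be purified directly. The other will receive sarkosyl to 0.2% and be mixed gently for 15–18 hours at room temperature. It will then be clarified, filtered, loaded, washed and eluted with a gradient into buffer containing 500 mM imidazole and 0.2% sarkosyl. Both products will be dialyzed into detergent-free buffer.

The primary outcome will be target lost to the flow-through and wash, assessed by Western blot. Yield will equal total eluted protein multiplied by fractional purity.

Support for this treatment comes from few scaffolds, so we will judge each probe separately. We will adopt it where recovery and purity improve, gels show no clipping, dynamic light scattering shows no added aggregation, and fluorescence per mole is preserved.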